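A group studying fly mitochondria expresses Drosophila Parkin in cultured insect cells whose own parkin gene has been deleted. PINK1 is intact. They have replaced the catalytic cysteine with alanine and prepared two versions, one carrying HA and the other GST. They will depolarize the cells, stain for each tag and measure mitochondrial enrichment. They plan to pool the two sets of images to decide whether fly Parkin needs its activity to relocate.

Start from what produces the signal. Let S be the number of phospho-ubiquitin sites, f the fraction occupied, and n the number of Parkin molecules delivered per occupied site. In a simple model, mitochondrial signal is proportional to S × f × n.

Active Parkin raises S by depositing ubiquitin for PINK1 to phosphorylate. Dead Parkin leaves S small, and with HA, n is one, so little accumulates. Dimeric GST can raise n toward two and may raise f through avidity. The dead enzyme can then become visibly enriched without feedback, so pooling would mix opposite answers.

Analyze the tags separately, each with wild type and vehicle controls, and judge catalytic dependence from HA. Add the fly equivalent of human A320R, which should eliminate rescue by lowering f. These controls matter because the mechanism is a likely explanation drawn from overexpressed human Parkin.

Multivalency can likewise hold brief E2 contacts. To see them, coexpress inactive Parkin bearing the oligomeric Ash tag with an E2 fused to tetrameric Azami-Green, and look for mitochondrial foci after depolarization.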